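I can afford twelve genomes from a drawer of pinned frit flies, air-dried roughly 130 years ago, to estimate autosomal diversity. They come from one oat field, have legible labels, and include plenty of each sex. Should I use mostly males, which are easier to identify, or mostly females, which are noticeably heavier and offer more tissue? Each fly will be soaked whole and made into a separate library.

The argument for females takes weight in life as a measure of DNA remaining today. Between the two lies a spell of drying, during which enzymes and microbes keep working. If a heavier body prolongs that spell, its initial advantage can be more than cancelled.

Choosing females could therefore buy you shorter fragments and more gaps. Thin coverage hides heterozygous sites, so you could underestimate diversity as well as waste some of your twelve places.

I would lean towards males. Among similarly tiny, old Drosophila, a 1 mg male can furnish a good genome, and weak libraries can be concentrated in the heavier females, possibly because they dry later. You need only autosomes, so the male's single X costs you nothing. The pattern hasn't held in every lab, however, and I can't promise that it extends to frit flies.

Start with three of each sex. Give each two hours at 56°C in lysis buffer with proteinase K, unshaken, and sequence shallowly with paired 50 bp reads. Look at mapped fraction, duplication and especially insert length, which is a guide to eventual breadth of coverage. So small a pilot will reveal only a large difference, but unless the females are clearly better, fill the other six places with males and keep most of your spare reads for the three females.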